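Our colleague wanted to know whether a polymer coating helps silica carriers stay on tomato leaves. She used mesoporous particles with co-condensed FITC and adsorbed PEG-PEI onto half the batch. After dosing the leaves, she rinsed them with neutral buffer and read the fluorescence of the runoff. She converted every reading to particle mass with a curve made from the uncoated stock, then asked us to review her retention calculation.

The shared curve could greatly overstate retention of the coated carrier. Although its positive charge suggests brighter fluorescein, PEG-PEI can dim these particles roughly 5- to 20-fold, hiding those that washed off. Evidence for that range is limited, so measure (coated − blank)/(bare − blank) at equal silica concentration. Then make standards from each formulation's dosing suspension in runoff from undosed leaves. Bring samples, standards and blanks to 1 M NaOH, rock overnight to dissolve the silica, and read at 490 nm excitation and 520 nm emission. Concentration is (signal − blank)/slope, using that formulation's slope.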